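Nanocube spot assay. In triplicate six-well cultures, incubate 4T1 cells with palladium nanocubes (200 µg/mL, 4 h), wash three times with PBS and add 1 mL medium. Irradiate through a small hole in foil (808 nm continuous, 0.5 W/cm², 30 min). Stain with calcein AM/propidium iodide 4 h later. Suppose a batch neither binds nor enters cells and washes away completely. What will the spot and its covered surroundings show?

A misleading result would be a dead spot surrounded by healthy cells despite complete removal of the palladium. The covered area could not expose that error, because it never receives the light.

Working backwards, the laser would have to kill cells unaided. One millilitre in this well is about 1 mm deep, and water absorbs roughly 0.2% of 808 nm light over that distance. That deposits around 1 mW/cm², with little added by unpigmented cells, phenol red or clear plastic. Warming should be about a degree or less, whereas killing within 30 minutes requires temperatures in the mid-forties Celsius. The foil reflects most incident light and spreads the heat it absorbs, so it is also unlikely to create a lethal spot.

Drying at the shallow centre of the well could mimic a spot too. However, 1 mL covers a level well, and evaporation over 30 minutes should amount to only tens of microlitres, less with a lid.

Both the spot and its covered surroundings should therefore be calcein-positive and green, with only scattered propidium iodide-positive cells and no boundary matching the hole. Washing away the nanocubes removes the only substantial absorber, so the assay should give a true negative.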